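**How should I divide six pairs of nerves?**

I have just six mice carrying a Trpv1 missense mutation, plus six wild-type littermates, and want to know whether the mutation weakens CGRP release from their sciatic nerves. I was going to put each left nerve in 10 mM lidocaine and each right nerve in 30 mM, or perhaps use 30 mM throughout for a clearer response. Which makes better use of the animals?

**Best answer:** Put every nerve in 10 mM, once, for five minutes. There, release depends so heavily on TRPV1 and TRPA1 that removing either leaves under a tenth, giving your mutation room to show an effect.

The higher concentration would waste tissue. Wild types give less CGRP at 30 mM, and mutants gain release that needs neither channel and comes partly from internal calcium mobilisation. Even a dead channel could go unnoticed.

Subtract the baseline collected just before stimulation, average each animal's two nerves, and compare genotypes with a Mann–Whitney test.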